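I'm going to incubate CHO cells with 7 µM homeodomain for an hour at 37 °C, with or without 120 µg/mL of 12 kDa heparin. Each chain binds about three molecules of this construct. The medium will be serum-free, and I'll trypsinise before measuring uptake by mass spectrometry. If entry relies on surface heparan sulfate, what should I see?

With a decoy that binds several copies of its target, it pays to count sites, because too few decoys can link the targets into masses that cells engulf. Long heparin can increase homeodomain uptake severalfold in that regime, probably by endocytosis of the aggregates.

For that to be a concern, protein has to be near or above the capacity of the chains. Yours is well below it. Dividing 120 µg/mL by 12 kDa gives 10 µM chains, or about 30 µM sites for 7 µM protein. With more than one chain for every protein, you are in the range where heparin behaves as a straightforward competitor.

Expect uptake to fall sharply, to a small fraction of the untreated value. Run the two conditions as planned, and read the drop as ordinary competition.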